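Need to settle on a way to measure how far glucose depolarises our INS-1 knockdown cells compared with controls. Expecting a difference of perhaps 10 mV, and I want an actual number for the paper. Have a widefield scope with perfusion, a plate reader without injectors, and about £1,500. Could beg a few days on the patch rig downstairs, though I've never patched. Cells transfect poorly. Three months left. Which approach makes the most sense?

I'd use blue FLIPR membrane potential dye on the widefield scope. It needs no transfection and should fit your budget, whereas perforated patch takes more than a few days to learn.

1. Preincubate in 2.8 mM glucose for an hour, then image at 35 to 37°C with dye in every solution.
2. Step to 16.7 mM for 15 minutes and average the plateau, since the dye smooths out spikes.
3. Finish each coverslip with low glucose, 200 µM diazoxide so potassium dominates, and four or five potassium steps from 15 to 120 mM, replacing sodium. Calibrate each line separately, fitting background-subtracted ln(F/F₀) against ln[K⁺] with an intercept.
4. Aim for five or six independent, paired experiments.

Expect a slope around 0.6 to 0.7, though that's a room temperature guide. Much less may mean the cells depolarise less than Nernst predicts, inflating your millivolts.

Nernst-based millivolts are estimates, so spend the rig days having an experienced colleague measure your calibration voltages in both lines. If they can record about ten cells per group with glucose, make that your headline number.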